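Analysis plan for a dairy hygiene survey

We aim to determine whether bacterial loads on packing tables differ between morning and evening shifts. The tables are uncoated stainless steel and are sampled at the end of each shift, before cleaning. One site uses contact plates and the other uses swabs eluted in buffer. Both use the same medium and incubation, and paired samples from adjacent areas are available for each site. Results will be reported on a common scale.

We will convert between methods using an ordinary recovery correction. Such a correction fails when it is measured on an inert surface and then applied to copper. There, injured cells appear to recover on contact gel while dying during swabbing and elution, which can separate the counts by 100–1,000 times. Every table in this survey is stainless steel, so copper injury is absent and the methods should agree fairly closely.

Counts will first be expressed per square centimetre, allowing for the fraction of swab liquid plated. From the paired samples, we will calculate G = mean log10(contact count) − mean log10(swab count). We will add G to the log swab counts to place them on the contact scale, retaining a record of the original method. Blank plates will be treated as below detection.

We will then estimate the evening minus morning difference within each site and report it with a confidence interval. An unexpectedly large G will prompt a check of swabbing technique. No additional reference material or allowance for injury is needed.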